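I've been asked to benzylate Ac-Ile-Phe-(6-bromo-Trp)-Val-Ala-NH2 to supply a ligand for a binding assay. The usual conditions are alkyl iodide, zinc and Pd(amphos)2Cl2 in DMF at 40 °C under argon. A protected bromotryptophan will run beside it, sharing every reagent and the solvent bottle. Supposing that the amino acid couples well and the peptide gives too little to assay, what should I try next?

Damp zinc would be everyone's first guess, but it would spoil the companion reaction too.

The real change is that I'm taking a solvent suited to a small molecule and giving it a larger, stickier one. When a reactant remains mostly solid, little is available at any moment, and short-lived reagents can be spent before it reacts. Adding more of them does nothing to dissolve it. My isoleucine, phenylalanine and valine make that plausible, so I could burn through the peptide stock on hotter, more heavily loaded repeats.

In this chemistry, poor solubility in neat DMF goes with both low conversion and heavy bromine loss, and is probably responsible. I'll therefore change the solvent next. DMSO is compatible and dissolves these peptides, but I won't switch to it outright, because DMF-rich blends have the better record, on admittedly little evidence. I'll dissolve the peptide in anhydrous 3:2 DMF/DMSO, inspect it at reaction concentration, degas for 30 minutes and couple for 24–48 hours at 40 °C. My target by LC-MS is 80–90% product with under 10% debromination.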